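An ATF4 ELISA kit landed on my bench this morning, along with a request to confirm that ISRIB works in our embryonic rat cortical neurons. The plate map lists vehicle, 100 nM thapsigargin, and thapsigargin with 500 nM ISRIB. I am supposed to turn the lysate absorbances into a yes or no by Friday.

That plate could give me a false no. ISRIB can partly revive translation in these neurons while ATF4 stays high, even though it lowers ATF4 in glia and HEK293 cells. Findings are sparse and inconsistent, so I'll check ours. I'll measure homopropargylglycine incorporation in MAP2-positive cells against a cycloheximide control, test the stock on HEK293 cells, and include a PERK inhibitor, which should lower neuronal ATF4 where ISRIB may not. If synthesis rises above thapsigargin alone, my answer is yes, even with an unchanged ELISA.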